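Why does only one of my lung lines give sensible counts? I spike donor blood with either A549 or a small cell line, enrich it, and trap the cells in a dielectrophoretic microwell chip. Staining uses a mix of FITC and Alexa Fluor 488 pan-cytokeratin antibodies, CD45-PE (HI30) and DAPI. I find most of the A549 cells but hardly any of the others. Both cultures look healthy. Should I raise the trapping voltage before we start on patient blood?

Check whether the missing cells are already sitting in the wells. Small cell lines often have scant cytokeratin, and directly labelled cocktails can leave around nine in ten weak expressers below threshold. Your mix may recognise nearly every isoform and still deliver too little dye. A549 has enough protein to conceal this.

Switch to indirect staining, so that each bound antibody recruits several bright secondaries. You must also replace HI30. It is mouse IgG1, like the primaries below, so the secondary would label your leukocytes. Use the IgG2a clone 5B1, and avoid general anti-mouse secondaries, which bind both subclasses.

1. Trap, fix and permeabilise the cells. Do all staining at room temperature in PBS, 1% BSA, 0.05% Tween 20 and Fc receptor block.
2. Add unconjugated CK3-6H5, AE1 and AE3 for 30 minutes, trying 5 µg/mL first, then wash three times.
3. Add Alexa Fluor 488 anti-mouse IgG1 (10 µg/mL), CD45-PE 5B1 (about 1:11) and DAPI (0.5 µg/mL) for 20 minutes, then wash three times.
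4. Image the chip and score DAPI-positive, cytokeratin-positive, CD45-negative cells.

Tune the antibody amounts, exposure and threshold on your faintest line, with plain donor cells and a no-primary chip showing background. Then run replicates of both lines at roughly 10, 100 and 1,000 cells. Work out recovery as 100 × detected / spiked, and see whether counts rise in proportion.

Finding half to three quarters of the dim cells is a reasonable hope, though the evidence is narrow and patient cells may behave differently. A549 will probably change little, and truly negative cells will stay invisible.

Dielectrophoresis does grip small cells less firmly, and enrichment loses some too. If recovery stays low, count cells before staining and compare the old and new stains on split aliquots. That will tell you whether capture needs attention.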